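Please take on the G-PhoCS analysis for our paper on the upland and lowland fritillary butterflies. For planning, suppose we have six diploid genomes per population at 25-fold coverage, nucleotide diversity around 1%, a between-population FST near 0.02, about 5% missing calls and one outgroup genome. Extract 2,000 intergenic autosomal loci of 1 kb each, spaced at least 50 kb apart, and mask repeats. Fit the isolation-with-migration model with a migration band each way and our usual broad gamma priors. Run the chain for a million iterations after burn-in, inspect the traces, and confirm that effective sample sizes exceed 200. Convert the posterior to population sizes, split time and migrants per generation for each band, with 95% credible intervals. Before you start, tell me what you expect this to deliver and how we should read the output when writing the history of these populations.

An FST of 0.02 could reflect a very recent split with no gene flow, an old split with several migrants per generation, or anything between. Under pure isolation it implies about 0.04N generations of separation. With 1% diversity, that is only about 0.1 new mutations per lineage per locus, and most lineages will coalesce in the ancestral population. Frequent migration produces similarly intermingled genealogies, so I expect little information to distinguish these histories, and less about the direction of exchange.

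Data quality worries me much less. Coverage of 25-fold supports good heterozygote calls, 5% missingness is tolerable, and 50 kb spacing should make loci effectively independent. Recombination within loci may bias the sizes somewhat, but shortening them would not resolve the ambiguity.

The main risk is that the output will look more decisive than it is. Gamma priors, however broad, can confine split time and migration to one part of a nearly flat likelihood ridge. Good traces and effective sample sizes above 200 would support adequate sampling without showing that the data determined the answer. Migration intervals can also exclude zero simply because the prior does. I am fairly confident of getting a useful ancestral size, less so of the present sizes, and doubtful about split time and either migration band.

I will run the analysis as specified, then repeat it with the split-time and migration prior means shifted tenfold up and down, one at a time. Any estimate that follows its prior will be reported as unresolved, with the intervals shown side by side. Unless those parameters prove stable, we should write that the upland and lowland populations are weakly differentiated, consistent with recent separation, continuing exchange or both, without tying the split to a dated event or naming either population as the source of migrants.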